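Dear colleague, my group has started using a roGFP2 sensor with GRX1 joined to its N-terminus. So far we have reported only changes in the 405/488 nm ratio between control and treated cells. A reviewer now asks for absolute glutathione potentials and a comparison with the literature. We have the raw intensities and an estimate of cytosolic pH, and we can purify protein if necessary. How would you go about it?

The choice that needs most care is the midpoint. You will often see −280 mV used for your sensor, on the grounds that glutaredoxin merely speeds up the reaction. That number belongs to unfused roGFP2. Joining a domain to it can change the protein's own redox properties, and your fusion sits nearer −290 mV. With the borrowed number, everything you send the reviewer would be about 10 mV too oxidizing. The cause is unsettled and the evidence is modest, so I would measure it.

First, purify your exact construct along with plain roGFP2. Prepare degassed pH 7.0 buffers with varying proportions of oxidized and reduced DTT, whose potentials are −323 + 12.85 ln([oxidized]/[reduced]) mV at 25 °C. Give both proteins 2–3 hours to equilibrate in the same run.

Second, use H₂O₂ and DTT to find the fully oxidized ratio Rox, the fully reduced ratio Rred, and k, which is the 488 nm intensity when oxidized divided by that when reduced. You need one set for the cuvette and another for cells. After subtracting background, turn each ratio R into OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].

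Third, fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to each titration. If the fusion repeatedly comes out more negative, do not write that off as a bad preparation. Should time run out, use −290 mV, provided yours is the standard GRX1-roGFP2.

Fourth, put your cellular OxD and the fusion's E°′ into that equation, then subtract 59.16 × (pH − 7) mV. Trust only readings between roughly 10% and 90% oxidation. If the treatment pushes higher, repeat with GRX1-roGFP2-iL and its own midpoint, around −243 mV.

Finally, tell the reviewer which midpoint and pH you used, and check what the other papers assumed. Your treatment differences will not depend on the midpoint, but your agreement with the literature will.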